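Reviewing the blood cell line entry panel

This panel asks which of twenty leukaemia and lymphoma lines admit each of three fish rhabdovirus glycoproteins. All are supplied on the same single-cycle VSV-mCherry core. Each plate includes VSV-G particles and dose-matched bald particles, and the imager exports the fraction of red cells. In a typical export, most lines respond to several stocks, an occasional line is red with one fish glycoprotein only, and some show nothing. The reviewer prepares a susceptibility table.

The line that turns red with a fish glycoprotein while staying dark with VSV-G is informative. It supports the core, so its failed control points to a block at VSV-G entry.

1. Complete every line and envelope combination, because screening with VSV-G first would hide such positives.
2. Include a line once any envelope repeatedly clears its replicate bald-particle background. A test envelope demonstrates a working core as well as a control does.
3. Challenge lone positives with a blocking antibody or receptor knockdown. Evidence for selective blocks is sparse and indirect, so check specificity yourself.
4. Image negatives again at 72 hours to catch delayed signal. Label wholly negative lines unresolved pending an independent entry assay.
5. Give each envelope its own column, since dividing by weak VSV-G entry exaggerates susceptibility. From unsaturated fractions p at equal cell numbers, compute m = −ln(1 − p) and T = (m − m_background)/stock volume. By convention, tabulate log10(T_line/T_reference) against one susceptible line given the same stock, with upper bounds for nondetections.
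6. Head the table "Entry", because it does not establish parent-virus replication.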